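A hurried reader of quartz microbalance data may decide that two batches of tethered vesicles differ in softness, when one has merely bound in greater numbers. The index used is energy loss over frequency shift. As vesicles accumulate, the denominator outpaces the numerator, and the index falls.

Any normalised value can mislead like this if its divisor varies between samples in a way that the calculation doesn't allow for.

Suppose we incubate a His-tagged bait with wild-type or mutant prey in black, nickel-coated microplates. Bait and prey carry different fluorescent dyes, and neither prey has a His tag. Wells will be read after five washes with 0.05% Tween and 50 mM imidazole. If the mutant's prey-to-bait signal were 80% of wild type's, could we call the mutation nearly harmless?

Here too, the divisor may grow with binding. Remaining bait stands where frequency shift stood, although the physics is unrelated and the sensor's mathematical correction won't transfer. Prey can help His-tagged bait stay on cobalt beads through stringent washes, so suspect it in plates as well. If wild-type wells kept twice the bait, that 80% would represent only 40% as much prey, and "nearly harmless" would be wrong.

Because normalising to retained bait can conceal a binding defect, proceed as follows.

1. Give all binding wells the same bait input and washes, and test several prey doses.
2. Include bait-only wells, and bait-free wells for each prey at each dose.
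3. Subtract the bait-free prey signal, allow for each prey's degree of labelling, and compare mutant with wild type at equal doses.
4. Report the bait channel separately. Divide by it only when independent plates show that it matches the bait-only wells regardless of prey.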